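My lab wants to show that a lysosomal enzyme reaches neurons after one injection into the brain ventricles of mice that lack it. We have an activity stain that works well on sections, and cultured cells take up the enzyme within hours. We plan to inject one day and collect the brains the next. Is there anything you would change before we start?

Yes, wait at least 48 hours before your main collection. Neurons in the brain can become positive much later than cultured cells. With β-galactosidase, expect staining chiefly around vessels through the first day and in hippocampal neurons at about two days. Your schedule could therefore miss a delivery that is working. The evidence is limited and your enzyme may differ, so pilot collections at two, three and four days. Should an early brain show only vascular staining, try a longer interval before blaming the dose or the enzyme.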